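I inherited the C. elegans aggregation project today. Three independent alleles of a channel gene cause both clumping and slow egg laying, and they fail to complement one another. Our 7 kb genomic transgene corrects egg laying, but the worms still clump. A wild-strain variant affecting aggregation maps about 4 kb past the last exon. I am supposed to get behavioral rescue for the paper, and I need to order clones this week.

An interval like this arises because recombination sorts out differences between two parents. An enhancer identical in both leaves no signal, however essential it is. So adding the mapped piece to our transgene, or picking one fosmid that covers both, may still leave out something needed. Normal egg laying tells me only that expression is adequate for egg laying.

I will order overlapping fosmids that can recombine in the array to give about 25–40 kb on each side, keeping intact any neighbor that contains the variant. The upstream arm stays long even though the map points downstream. That range worked at a single locus and is not a known minimum.

My first injection will be the combination, at about 10 ng/µL each plus a fluorescent marker. Alongside it go the individual fosmids, the 7 kb fragment and marker alone. I need at least three lines per mix and three assays per line, scoring the two phenotypes separately.

If only the combination stops clumping, I will shorten each end and test a channel-disrupted version. If everything fails, I will go wider before doubting the gene.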